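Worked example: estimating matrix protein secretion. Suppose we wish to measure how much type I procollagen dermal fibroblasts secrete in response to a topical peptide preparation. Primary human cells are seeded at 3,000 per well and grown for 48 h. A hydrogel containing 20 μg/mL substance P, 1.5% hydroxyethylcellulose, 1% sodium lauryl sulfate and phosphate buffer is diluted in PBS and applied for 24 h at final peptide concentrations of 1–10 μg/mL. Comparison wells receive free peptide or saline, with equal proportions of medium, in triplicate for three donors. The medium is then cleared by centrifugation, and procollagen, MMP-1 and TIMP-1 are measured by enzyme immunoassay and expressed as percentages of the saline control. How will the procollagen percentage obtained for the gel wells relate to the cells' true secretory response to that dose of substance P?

Let's start with what travels into the well alongside the peptide. To get from 20 μg/mL substance P to 1–10 μg/mL, we dilute the gel between twentyfold and twofold. That leaves 0.05–0.5% sodium lauryl sulfate, roughly 1.7–17 mM, on the cells for 24 hours. Neither the free peptide wells nor the saline wells contain any.

Is that enough to matter? Bare fibroblasts have no stratum corneum to protect them, and they are killed at roughly 0.005–0.02%, depending on how much protein is present. Serum albumin could bind some detergent at our lowest dose, but we are already several times above the toxic range, and our highest dose is effectively a lysis buffer. We should expect most or all cells to die early and stop making procollagen.

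Could lysis raise the reading instead? It releases intracellular procollagen, which centrifugation won't remove, but that pool should be small beside a day's secretion by healthy controls. The detergent also follows the sample into the immunoassay, where it can denature antigen and antibodies, most likely lowering a sandwich assay signal further. MMP-1 and TIMP-1 are compromised in the same way, so low MMP-1 would not mean that collagen is being protected.

The gel percentage will therefore most likely fall far below the saline control, approaching background at higher doses, and understate the true response to substance P. It reflects detergent killing and assay interference, and subtracting a vehicle control cannot recover a response from dead cells. Only the free peptide wells estimate that response. To test the gel, we would omit the detergent or dilute it to a demonstrably harmless level, include matched peptide-free gel, and check viability and procollagen spike recovery.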